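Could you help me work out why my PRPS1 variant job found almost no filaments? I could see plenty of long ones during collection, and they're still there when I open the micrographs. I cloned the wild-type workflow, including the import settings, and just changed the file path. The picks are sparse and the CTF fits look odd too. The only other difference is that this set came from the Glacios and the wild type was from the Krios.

The cloned import settings are almost certainly the cause. A Glacios normally runs at 200 kV and a Krios at 300 kV, and the pixel size probably differs too. Either error distorts the CTF fits, and a wrong pixel size also puts your templates and filament diameter at the wrong scale.

1. Get the voltage, calibrated pixel size, total dose and spherical aberration (usually 2.7 mm) from the session record. Check whether the movies are super-resolution or EER.
2. Import again with those values and the Glacios session's own gain reference, if the movies need one.
3. Rerun motion correction and CTF estimation on about 100 movies, since dose weighting was affected too. The fits should follow the Thon rings, with defocus near your requested range.
4. Pick that subset, making sure the templates are rescaled correctly, and retune the thresholds, since scores don't transfer between datasets. Then run the full set.

If the CTF fits still look odd, look for stripes or fixed patterns in the averages, which suggest a flipped or rotated gain reference, and reconfirm the pixel size.

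If the fits are good but picks stay sparse, the variant filament may differ from wild type. Use template-free tracing, or pick a few hundred segments by hand and make new templates from their 2D classes.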